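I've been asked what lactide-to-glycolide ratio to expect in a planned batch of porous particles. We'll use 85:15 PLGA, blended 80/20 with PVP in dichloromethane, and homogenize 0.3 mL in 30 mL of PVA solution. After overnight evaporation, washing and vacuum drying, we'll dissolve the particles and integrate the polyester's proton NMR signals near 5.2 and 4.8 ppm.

Residual PVP is the obvious worry, but it has no signals in the region we'll integrate.

I linger longer over the small oil volume, which pushes hardening toward its fastest. A step forced that far can give less of the desired structure than a moderate one. This blend has micron-scale pores at 2–2.5% oil to water, a little above solvent saturation, and loses them again from 3%. At our 1%, the pores will be submicron, probably because PVP domains are caught while still small.

For that to mislead me, though, the measurement would have to depend on particle architecture. We are dissolving the sample, which erases every pore, and the size of the holes doesn't change which monomers make up the chains. I'll predict about 85:15, matching the starting polymer, and run the batch with 0.3 mL as planned.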